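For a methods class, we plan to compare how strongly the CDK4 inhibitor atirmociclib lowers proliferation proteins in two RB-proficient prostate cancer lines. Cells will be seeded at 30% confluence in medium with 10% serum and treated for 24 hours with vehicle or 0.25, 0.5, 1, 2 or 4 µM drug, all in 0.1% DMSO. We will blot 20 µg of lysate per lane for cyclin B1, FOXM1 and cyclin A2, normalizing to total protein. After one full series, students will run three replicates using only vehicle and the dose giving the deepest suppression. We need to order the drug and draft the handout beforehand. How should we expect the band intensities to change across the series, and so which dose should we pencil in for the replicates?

My first thought is that all three bands should fade as the dose rises. Inhibiting CDK4 keeps RB active and represses E2F, which lowers cyclin A2 and FOXM1 and, downstream, cyclin B1. That would point to 4 µM, but I want to see what could spoil it.

RB loss is excluded, and DMSO is matched. Starting at 30% confluence in full serum makes contact arrest of the controls unlikely, and total protein normalization avoids relying on a housekeeping band. Twenty-four hours may be short for a slow line, since cells already past the restriction point must finish their cycle, but that would make the response shallower without reordering the doses. Similarly, CDK6 or CDK2 could sustain some cycling and leave residual signal.

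What I can't dismiss is the assumption that more drug keeps giving more suppression in these particular lines. These proteins largely report where cells sit in the cycle. Once G1 arrest is as complete as CDK4 inhibition can make it, the upper doses will differ mostly by blot noise. At several micromolar, the drug might also inhibit CDK6 and deepen the arrest, or affect other targets and hold some cells in S or G2, where these proteins are abundant. The bands could then partly return. That rebound is only a possibility, but RB proficiency doesn't exclude it.

Fortunately, nothing has to depend on my guessing correctly, because the full series comes before the replicates. The order can cover the highest dose, and the handout can carry a provisional number.

I would pencil in 2 µM, marked "to be confirmed from the dose series," and order enough to run every replicate at 4 µM if needed. I expect the bands to weaken over the lower doses and level off around 1 to 2 µM, possibly at different depths in the two lines. I am fairly confident of suppression, but unsure which upper dose will give the faintest bands. Have students choose from all five quantified doses in both lines, taking the lower concentration when results are indistinguishable, without treating a stronger band at 4 µM as necessarily a mistake.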